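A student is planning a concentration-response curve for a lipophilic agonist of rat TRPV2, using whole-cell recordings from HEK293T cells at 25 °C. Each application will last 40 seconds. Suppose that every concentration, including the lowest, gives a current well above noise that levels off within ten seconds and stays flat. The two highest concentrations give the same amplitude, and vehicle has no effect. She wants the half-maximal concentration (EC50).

**1. When do short applications misrepresent a TRPV2 response?**

They do so when the current is still growing as the application ends. This happens with the cannabinoid C16 at rat TRPV2 in HEK293T cells. Earlier heating makes those currents much larger, yet at 25 °C they are still climbing minutes later. A C16 curve therefore calls for one priming ramp to about 60 °C, followed by recording at 42 °C.

**2. Which fact decides whether she needs that treatment?**

All her responses are measurable and flat within ten seconds. A reading near 40 seconds is thus already a steady-state reading, whatever sets the speed of activation. The agonist's lipophilicity does not change that, so she needs neither heating nor longer applications.

**3. How should she obtain the EC50?**

At one chosen voltage, she should average the current over the last few seconds of each application and subtract the baseline. She should then fit I = Imax/[1 + (EC50/c)ⁿ], with c as concentration and n as the Hill coefficient. The matching top responses define the maximum. She should report the fitted EC50 for that voltage at 25 °C.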